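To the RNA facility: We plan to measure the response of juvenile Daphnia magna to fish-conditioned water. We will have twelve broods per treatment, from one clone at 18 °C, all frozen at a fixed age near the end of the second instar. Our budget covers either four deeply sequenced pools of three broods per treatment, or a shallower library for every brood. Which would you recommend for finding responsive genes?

Reply: The choice turns on whether samples taken at one age, close to a developmental turning point, are interchangeable. Often some have entered the next physiological state and others have not. Measured separately, they can be sorted afterward. Once mixed, they give an average from which nobody can recover the individual states.

Your broods will be nearing a molt. If the fish-water pools contained more slow broods, their premolt transcripts would be diluted, and you would report repression. The pools might even agree nicely with one another.

In D. pulex, closely timed broods can fall into molt sub-stages that sway global expression more than predator cue does, and that are unevenly shared between treatments. The evidence is limited to one clone, so for D. magna this is a suspicion to check.

Take the individual libraries, with similar numbers of siblings in each. We will map the counts for your species' kkv and nvd1 onto a principal component plot of about 500 highly variable genes. Both mark premolt in D. pulex, so a comparable split should appear as clusters with high and intermediate levels. If there is none, we will keep every brood. If there is, we will compare fish water with control inside each sub-stage that has replicates of both, and use a score built from the two markers to model the leftover differences in phase.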